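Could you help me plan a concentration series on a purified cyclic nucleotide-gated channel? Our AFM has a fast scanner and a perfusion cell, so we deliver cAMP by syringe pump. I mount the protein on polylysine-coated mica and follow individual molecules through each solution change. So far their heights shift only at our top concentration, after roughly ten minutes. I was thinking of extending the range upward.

Try a gentler surface before adding more cAMP. Tight attachment can restrain a protein, making it seem slow and insensitive however the ligand arrives.

Soak freshly cleaved mica for 30 minutes in 1 M KCl, 10 mM Tris-HCl, pH 8.0, rinse with imaging buffer, and deposit the channel without any coating. Repeat your lower concentrations under gentle flow. Let molecules move, find them again in each frame, and average about ten aligned particles at equal delays after delivery.

The benefit is unproven for your channel, so compare both surfaces with identical buffer and perfusion. If it washes off or needs lipids, use a supported bilayer.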